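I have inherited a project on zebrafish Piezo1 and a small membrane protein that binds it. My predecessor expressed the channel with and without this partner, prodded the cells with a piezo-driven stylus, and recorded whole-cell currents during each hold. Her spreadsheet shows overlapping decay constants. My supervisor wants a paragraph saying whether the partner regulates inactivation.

All I can write today is that poke-evoked decay was not detectably changed. The stylus held its position, but the cells would have relaxed beneath it. Channels probably deactivated as the force dropped, which could conceal a large effect of the partner. So this null needs pressure clamp as much as a hit would.

First I'll confirm that the fish channel responds well to stretch in cell-attached patches, using a high-potassium bath and −60 mV. Then I'll give 500 ms suction steps in 5 mmHg increments to about −80 mmHg, allowing recovery between them. For each condition, I'll average the ratio of peak to remaining current over three pressures near saturation.

I also need availability, because a patch can adapt. I'll measure how much 500 ms at −20 mmHg reduces an immediately following −60 mmHg response. Both readouts must match the channel alone before I dismiss the partner.

Laboratories don't all agree about this masking, so I'll set my suction results beside her spreadsheet and see whether it occurs here.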